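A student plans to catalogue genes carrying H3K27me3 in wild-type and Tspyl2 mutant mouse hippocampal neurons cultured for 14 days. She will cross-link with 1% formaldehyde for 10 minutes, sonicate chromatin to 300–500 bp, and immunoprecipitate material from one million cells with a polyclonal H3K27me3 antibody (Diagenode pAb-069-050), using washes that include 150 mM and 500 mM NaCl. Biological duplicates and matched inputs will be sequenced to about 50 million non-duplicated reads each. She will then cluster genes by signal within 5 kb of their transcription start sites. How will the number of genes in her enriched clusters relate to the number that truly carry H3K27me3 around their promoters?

H3K27 and H3K9 both lie within an ARKS sequence, so a polyclonal antibody could have some affinity for H3K9me3, as well as for H3K27me2. To inflate the count substantially, that binding would have to make many unmarked promoters resemble Polycomb targets. This is unlikely with an antibody made for H3K27me3 ChIP and washes that remove weakly bound material. H3K27me2 is spread broadly, so modest recognition would mainly raise the baseline. H3K9me3 is concentrated at repeats and a limited set of gene families, so it could add relatively few promoters. True targets carry strong domains spanning kilobases, which should stand out in her windows at 50 million reads with matched inputs.

The number of genes in her enriched clusters should therefore approximate the number with substantial promoter H3K27me3, as a rough estimate a few thousand in each genotype. Weakly marked genes will fall on either side of the cluster boundary, but the strongly enriched clusters should be a sound catalogue and reproduce well between duplicates.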